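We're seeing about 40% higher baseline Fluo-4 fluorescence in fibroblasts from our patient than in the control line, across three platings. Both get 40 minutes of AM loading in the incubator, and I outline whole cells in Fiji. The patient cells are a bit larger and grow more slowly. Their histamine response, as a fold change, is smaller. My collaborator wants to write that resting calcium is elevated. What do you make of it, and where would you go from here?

I wouldn't write that yet. Fluo-4 brightness depends on dye content and cell thickness as well as calcium, and larger, slower-growing cells could easily hold 40% more dye. The smaller fold change fits higher resting calcium, since loading should cancel in that ratio, but trapped dye in organelles or weaker histamine signalling would do the same.

I'd repeat with Fura-2, whose 340/380 ratio largely removes loading and thickness. Load 2 µM for 30 to 40 minutes at room temperature to limit compartmentalisation, then allow 20 minutes after washing. Match passage and confluence, and measure background-subtracted mean cytoplasmic intensity.

Without UV optics, calibrate Fluo-4 in each cell using ionomycin with EGTA, then high calcium. If the difference survives, add two or three control lines, because healthy donors vary too.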